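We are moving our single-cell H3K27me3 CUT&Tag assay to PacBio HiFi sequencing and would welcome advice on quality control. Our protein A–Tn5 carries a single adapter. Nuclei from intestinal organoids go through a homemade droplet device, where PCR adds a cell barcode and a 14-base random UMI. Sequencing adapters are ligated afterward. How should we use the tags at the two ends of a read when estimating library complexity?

Plan for the two tags usually being copies of one another. Your Tn5 adapter gives each strand complementary ends, which probably fold together during PCR so that the untagged end copies the tagged one. This happens before sequencing, so changing instruments does not remove it. The chance expectation of 4^(−14) would wrongly condemn these normal molecules.

Put both tags in the same orientation by reverse-complementing one. Resolve barcode errors using the pair, and separate unresolvable reads as possible chimeras. Next, compare within-read UMI edit distances with distances after shuffling within cells. Set a threshold between the two peaks that excludes nearly all shuffled pairs. HiFi accuracy should make the error shoulder small. Correct UMIs mutually only below that threshold, but also retain unmatched and single-barcode reads.

Estimate complexity from unique combinations of cell barcode and insertion coordinates. Counting UMIs could inflate it through repeated priming.

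About 80% matching is only a guide from one platform, and your primer concentration, fragment lengths and cycling may shift it. Measure it, and check that matched reads have varied UMIs and a single insert.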